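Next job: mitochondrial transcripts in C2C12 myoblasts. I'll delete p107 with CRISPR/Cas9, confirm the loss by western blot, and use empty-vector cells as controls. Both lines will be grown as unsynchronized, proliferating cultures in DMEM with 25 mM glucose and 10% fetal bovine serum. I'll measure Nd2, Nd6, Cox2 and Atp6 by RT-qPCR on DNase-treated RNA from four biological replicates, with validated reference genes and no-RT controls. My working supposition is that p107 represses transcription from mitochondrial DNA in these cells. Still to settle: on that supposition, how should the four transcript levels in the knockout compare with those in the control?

Mitochondrial DNA is transcribed into long polycistronic RNAs that are then cut into individual messages. Nd2, Cox2 and Atp6 come from heavy-strand transcription and Nd6 from light-strand transcription, so a general repressor should hold down all four. RT-qPCR reads their steady-state abundance, and the DNase and no-RT controls cover signal from mtDNA itself.

Since p107 also regulates the cell cycle, could a different mix of phases obscure the effect? Both cultures will be cycling in rich medium, with Rb and p130 intact, so any shift should be modest. As a rough estimate, moving 10–15% of cells between phases that differ twofold in transcript level would change the average by only about 10%. That is too little to hide a substantial release of repression, and it leaves the prediction unchanged.

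Expected result: Nd2, Nd6, Cox2 and Atp6 should all be higher in the p107 knockout than in the empty-vector control, giving normalised knockout/control ratios above 1. The fold increases need not match, because the transcripts differ in processing and stability.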